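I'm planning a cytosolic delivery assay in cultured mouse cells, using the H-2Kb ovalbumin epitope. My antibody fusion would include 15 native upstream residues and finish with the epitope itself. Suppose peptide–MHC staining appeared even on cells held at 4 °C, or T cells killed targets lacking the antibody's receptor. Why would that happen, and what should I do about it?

That pattern would point to MHC-I being loaded from outside the cell. It is established for pp65 480–503 at an IgG heavy chain's C-terminus, with HLA-A*02:01. Even there, it remains an open question whether intact fusion or clipped fragments bind, and cold staining cannot tell them apart. Extending pp65 to residue 516 stops the background regardless.

For ovalbumin, borrow that design and test it. Keep your upstream flank and add the next 13 native residues after the epitope. Don't settle for two or three, since pp65 needs about seven to be displayed at all.

Give H-2Kb cells 4 µM new fusion, antibody alone or minimal peptide for 3 hours at 4 °C, and stain cold. Fix the assay if the peptide fails, and alter the tail if fusion exceeds antibody alone. Otherwise, compare against an escape-deficient version at 37 °C with your real dose and readout. Redesign if both signal, and examine delivery and processing if neither does. Adopt the construct when only the escape-competent version signals.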